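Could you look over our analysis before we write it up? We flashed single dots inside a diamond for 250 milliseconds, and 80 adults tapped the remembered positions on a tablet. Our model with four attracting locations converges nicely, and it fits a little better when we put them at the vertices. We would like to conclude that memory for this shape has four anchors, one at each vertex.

Both versions were told to find four, so neither excludes additional anchors. I would estimate the entire distribution first.

1. Seed roughly 500 serial reproduction chains uniformly, with each tap becoming a fresh participant's dot.
2. Run about 20 steps, adding more if the distribution still moves.
3. Apply Gaussian smoothing at 0.025 of image size, then try narrower and wider kernels. You will probably see uneven, sometimes elongated regions near sides and vertices.
4. Repeat with one-second viewing, since flashes as brief as yours can simplify the map.

Attach the duration and kernel width to every count you publish.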